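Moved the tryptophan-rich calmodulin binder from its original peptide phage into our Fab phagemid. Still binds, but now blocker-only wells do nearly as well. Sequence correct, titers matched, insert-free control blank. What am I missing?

My best bet is the new linker. Antibody phagemids often leave about 25 residues of tags and spacers before p3, and a hydrophobic peptide on such a linker can stick to blocked wells. Your blank control cannot exclude this, because it lacks the peptide.

Rebuild it as signal peptide, peptide, three alanines, then p3, removing the tags and any amber codon by inverse PCR. The mechanism is uncertain and this won't rescue every peptide, so compare both linkers at matched titers, each with its insert-free control. If background falls and calmodulin binding persists, keep the short version. Lengthen the spacer only if binding is lost, since calmodulin needs room to wrap around its peptide.

Meanwhile, check whether the remaining binding is specific. Titrate the original and current constructs on calmodulin and blocker alone, in TBS with 0.1% Tween and either 1 mM calcium chloride or 5 mM EGTA throughout. If your fusion retains the Fab, it could also misfold or aggregate, so include the same Fab without peptide. If EGTA removes the original's signal but leaves the new one untouched, you are mostly measuring stickiness. Competition with a few micromolar soluble calmodulin is a useful cross-check.

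If specificity appears on dilution, use less phage, since equal titers do not mean equal display. Spin out aggregates or use fresh supernatant, preincubate in blocker, and try 300 to 500 mM salt in the washes.

The other candidate is binding to the blocker itself, especially BSA with its hydrophobic pockets. Compare BSA, casein and a protein-free blocker on the same plate, and switch if the background follows one.

If it sticks to everything even on the short spacer, move the peptide to another terminus. Failing that, return to the original format or test a biotinylated synthetic peptide.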